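Error bars reflect only what was allowed to vary. Brain imagers meet this when comparing a tiny auditory nucleus in people with and without tinnitus. A convincing difference obtained by tracing the nucleus manually can fade when the same scans are measured with a standard outline. The reason is unknown.

Researchers pairing artificial network layers with brain regions meet it too. Fresh listeners confirm the winning layer, but a different scoring method, weighting the network's features differently, picks another. Neither field can uncover its dependence on method simply by resampling people.

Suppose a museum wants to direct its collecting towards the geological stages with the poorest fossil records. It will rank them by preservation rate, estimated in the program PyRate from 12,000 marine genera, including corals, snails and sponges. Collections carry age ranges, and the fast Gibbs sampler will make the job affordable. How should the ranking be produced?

A fine ranking is only as secure as its error bars, and those from one computation omit any dependence on its particular course. A run's samples stand in for the volunteers, and the region where it settles for the outline or score. The particular hazard in PyRate is -mG, a tempting option that lets preservation vary among lineages. Combined with Gibbs sampling on large datasets, it can give runs that each appear settled but disagree greatly, probably because they explore incompletely. The museum could dig in the wrong rocks.

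Whereas rival imaging methods may legitimately differ, this is a computational failure to avoid. Leave out -mG, and Gibbs gives virtually the same estimates as the slower, standard Metropolis-Hastings sampler. Make ten replicates, each drawing one age per collection, and start at 10 million iterations. Say that differences among lineages are ignored, inspect the ten converged curves together, and target stages that come out poor throughout.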